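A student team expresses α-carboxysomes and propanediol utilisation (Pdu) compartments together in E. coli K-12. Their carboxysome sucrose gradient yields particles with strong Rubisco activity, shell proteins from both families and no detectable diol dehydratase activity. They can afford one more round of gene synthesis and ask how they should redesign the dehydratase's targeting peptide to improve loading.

Question 1. Do these data justify a redesign?

They do not. A carboxysome purification can leave loaded Pdu compartments behind, even though the particles have similar sizes and share shell proteins.

Question 2. What should precede the order?

The team should halve a fresh culture before lysis, run the standard carboxysome and Pdu protocols unchanged on separate halves, and measure both enzymes in each product. Single-operon strains processed both ways will test selectivity, which needs verifying in E. coli.

Question 3. What would make the order unnecessary?

Dehydratase activity in intact particles from the Pdu preparation would indicate that targeting already works.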